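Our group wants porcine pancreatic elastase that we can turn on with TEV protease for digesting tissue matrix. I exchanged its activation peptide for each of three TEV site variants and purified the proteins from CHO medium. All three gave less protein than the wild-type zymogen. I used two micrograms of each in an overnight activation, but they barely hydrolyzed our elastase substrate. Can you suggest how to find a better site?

Activity per microgram reflects both how well a site is cut and how much of the protein can become active at all. Removing a propeptide can lower expression and reduce activity severalfold or to nothing. Since your yield and activity are both poor, new sites in the same scaffold may fail too.

Keep your three candidates and insert trypsinogen's acidic enterokinase propeptide ahead of each. The order is signal peptide, acidic segment, TEV site and mature elastase, with any tag last. Check that TEV can cut directly before elastase's first residue, because the exact mature end is required.

The segment can help outside trypsin, but elastase is an extrapolation. Prepare each pair together and compare yield and specific activity separately before rejecting anything.

Set the incubation from time courses with and without TEV, then compare sites by activated Vmax over untreated Vmax. Use immunoblotting and N-terminal sequencing to confirm processing. Also challenge the zymogen with your tissue's proteases, and avoid this design for duodenal tissue, which contains enterokinase.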